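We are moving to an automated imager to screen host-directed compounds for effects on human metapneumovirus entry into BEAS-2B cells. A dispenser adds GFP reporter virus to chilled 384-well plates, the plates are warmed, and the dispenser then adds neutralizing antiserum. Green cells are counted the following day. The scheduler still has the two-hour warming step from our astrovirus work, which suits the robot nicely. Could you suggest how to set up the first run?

Measure the warming interval afresh, because antibody escape times do not transfer between systems. Over half of bound metapneumovirus can escape in about ten minutes, so two hours could let delayed virus catch up and hide your hits.

Using vehicle and your exact virus, cells and antiserum step, dispense antiserum at 0, 5, 10, 20, 30, 60 and 120 minutes. Divide green-cell counts by those without antiserum, expecting almost nothing at zero. Screen at the time where this fraction crosses 0.5. If five minutes is already past halfway, sample earlier before interpolating.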